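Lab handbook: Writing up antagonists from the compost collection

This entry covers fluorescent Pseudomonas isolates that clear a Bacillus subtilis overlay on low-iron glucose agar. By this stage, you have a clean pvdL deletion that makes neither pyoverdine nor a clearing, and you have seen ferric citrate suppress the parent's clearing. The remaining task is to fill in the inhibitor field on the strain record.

1. Enter "unidentified" for now. Deletion and iron disable the same pathway, which a different antimicrobial may also need.
2. Purify pyoverdine on C18 and check it by HPLC, because contaminants can carry activity.
3. Test doses bracketing the isolate's own output on the original overlay, with solvent and iron-loaded controls. This matters most, because it tests the molecule directly.
4. Measure pyoverdine and clearing in other low-iron media and inactive mutants. Plentiful pyoverdine without clearing suggests it is insufficient.
5. Enter "pyoverdine" only if natural levels match the clearing and activity follows it through purification.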